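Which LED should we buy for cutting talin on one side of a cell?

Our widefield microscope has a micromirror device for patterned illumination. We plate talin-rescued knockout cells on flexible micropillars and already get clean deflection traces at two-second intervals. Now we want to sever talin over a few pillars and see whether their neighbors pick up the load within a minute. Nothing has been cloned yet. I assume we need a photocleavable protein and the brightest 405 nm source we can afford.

Buy a dimmable source near 458 nm and change the construct. PhoCl and PhoCl2c can leave talin functionally connected even at around 1,000 mW/cm² of violet light. The reason is unknown, and there are no grounds to expect micromirrors to fix it. Any pillar relaxation at that exposure might be light damage.

The AsLOV2-Zdk2 dimer needs roughly 300 times less intensity and, although noncovalent, carries talin's usual loads for minutes when unlit. Fuse talin-1 residues 1–447 to mCherry–AsLOV2, and put Zdk2–YPet ahead of the remainder. Check that spreading requires both chains.

Choose the slowly rebinding V416L variant. Wild type disrupts less dependably, and I427T reconnects too quickly to be useful.

Project repeated pulses at about 3 mW/cm², measured at the sample. Scanning settings will not transfer exactly, so shorten the intervals if the response is weak. Stay below exposures that disturb the light-insensitive control (C450A, L514K, G528A, L531E and N538E together). Use narrow imaging bands near 514 and 561 nm that exclude 488 nm. Before interpreting deflections, confirm that the rod moves inward while the head remains.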